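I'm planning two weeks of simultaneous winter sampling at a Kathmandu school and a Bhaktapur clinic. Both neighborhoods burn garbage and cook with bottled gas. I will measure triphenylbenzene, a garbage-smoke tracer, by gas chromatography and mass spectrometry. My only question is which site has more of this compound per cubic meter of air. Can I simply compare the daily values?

Yes, compare them directly. Gas matters when several markers are fitted together to divide carbon among sources. In such models of Kathmandu Valley winter air, omitting it increases estimated garbage carbon by roughly half. You are comparing a measured concentration, so no source profile enters your calculation.

Subtract the field blank from each filter's triphenylbenzene mass and divide by the sampled air volume. Pair the sites by date and calculate the daily differences. Report the mean difference with its confidence interval, and proceed without a gas profile.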